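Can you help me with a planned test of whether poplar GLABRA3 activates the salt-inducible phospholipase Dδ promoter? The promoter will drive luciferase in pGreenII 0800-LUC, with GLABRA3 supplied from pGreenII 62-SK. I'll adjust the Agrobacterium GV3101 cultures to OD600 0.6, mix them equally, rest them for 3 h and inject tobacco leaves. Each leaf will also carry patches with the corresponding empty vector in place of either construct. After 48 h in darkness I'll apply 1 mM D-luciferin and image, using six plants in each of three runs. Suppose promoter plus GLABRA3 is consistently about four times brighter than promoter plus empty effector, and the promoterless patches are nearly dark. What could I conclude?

I start with what this assay relies on: a leaf that takes up Agrobacterium and luciferin readily, and that supplies the general machinery a transcription factor needs. Tobacco is the standard material for it, and a poplar promoter and bHLH protein should work in another dicot. GLABRA3 normally acts with MYB and WD40 partners, so their absence could have caused a false negative. With a positive result, I only need to allow that tobacco proteins may be helping.

The method also works best with a promoter that is fairly quiet on its own, and a stress-responsive one may not be. Wounding, bacteria, darkness and tobacco's own factors could all switch it on. But the empty-effector patch experiences those on the same leaf with the same bacterial load, so they are already in my baseline. To explain the result, the GLABRA3 construct would have to cause substantially more stress than the empty vector, which seems unlikely in healthy-looking patches at 48 hours. The dark promoterless patches also argue against GLABRA3 driving luciferase from the vector backbone.

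I then wonder about uneven delivery of DNA or substrate. That can make individual patches differ noticeably, but it is unlikely to favour one combination fourfold across eighteen plants and three runs with matched cultures. The reporter vector carries 35S-driven Renilla, so a firefly-to-Renilla measurement on leaf discs would sharpen the size of the effect.

I would conclude that poplar GLABRA3 activates the PLDδ promoter in tobacco leaves, raising reporter output about fourfold under these conditions. I would not yet claim direct binding, since it could act through a partner or an intermediate factor, or that it mediates salt induction in poplar. Mutating candidate E-boxes and running a binding assay would address the first question, and measuring PLDδ in salt-treated poplar with reduced GLABRA3 would address the second.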